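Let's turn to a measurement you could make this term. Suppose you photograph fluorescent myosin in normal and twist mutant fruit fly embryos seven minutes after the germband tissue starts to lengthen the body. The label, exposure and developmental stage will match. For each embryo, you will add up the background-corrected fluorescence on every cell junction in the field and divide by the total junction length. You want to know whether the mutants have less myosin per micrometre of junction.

You might recall a trap here. In the early fly germband, projecting myosin polarity onto the head-to-tail axis exaggerates the gap between these genotypes, because their alignment differs. Labs disagree on that finding, so anyone using projected scores should check polarity strength and direction separately in their own images.

But look at your calculation. Every junction counts, whichever way it points, and no axis enters. Rotate the whole pattern and you get the same number. So calculate one mean density per embryo and compare the two groups as planned.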